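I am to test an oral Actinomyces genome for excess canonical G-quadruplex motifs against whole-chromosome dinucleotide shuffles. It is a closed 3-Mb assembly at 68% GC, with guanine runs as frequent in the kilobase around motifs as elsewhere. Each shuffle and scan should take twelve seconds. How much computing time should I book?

Contig breaks could split motifs, but a closed assembly has none.

My expectation will rest on one average for a whole object, though, and a score can be lifted by a small portion that yields hits easily. Short peptides overstate how much proteasomes splice proteins, probably because easily released end fragments feed splicing. In low-GC genomes, the productive portions are kilobase-scale G-rich patches. Global shuffling erases them and inflates enrichment, so I would need extra runs within 1-kb windows.

That requires motifs to sit in unusually G-rich surroundings. Mine have ordinary flanks, as is typical at high GC, so the planned null will do. I'll run 1,000 shuffles, scan both strands identically, and book four hours for the 200 minutes of work.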